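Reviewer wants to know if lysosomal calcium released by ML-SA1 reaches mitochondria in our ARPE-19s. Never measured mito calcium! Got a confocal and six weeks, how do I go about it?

I'd image a matrix-targeted calcium sensor alongside a cytosolic one, which is realistic in six weeks.

1. In weeks one and two, get CEPIA2mt and R-GECO1 from Addgene and cotransfect subconfluent cells on glass, electroporating if lipid transfection is poor. CEPIA2mt's high affinity suits a small, slow rise that a FRET sensor like 4mtD3cpv could miss. Confirm targeting at 48 hours with MitoTracker Deep Red.
2. In week three, image sequentially at 488 and 561 nm every two seconds, at low power and 37 °C. Establish a positive control with 100 µM ATP. Then record two minutes of baseline and ten minutes with 20 µM ML-SA1 or matched DMSO.
3. In weeks four and five, establish the source. Use calcium-free buffer with 0.5 mM EGTA to exclude influx, 10 to 25 µM ML-SI3 or TRPML1 knockdown for specificity, and 1 µM thapsigargin pretreatment to test ER involvement. MCU knockdown tests the uptake route.
4. In week six, compare peak ΔF/F0 across at least three independent experiments, using experiments as your n.

CEPIA is pH sensitive, so check small responses with mito-SypHer in parallel. If ATP works but ML-SA1 gives nothing in either compartment, try overexpressing TRPML1, reporting that separately from the endogenous result. A sensor can respond to ATP and still miss a slow leak, so describe flat traces as no detectable rise.

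If transfection fails, load 2 µM Rhod-2 AM for 30 minutes, but check localisation carefully because cytosolic and lysosomal dye can mislead you.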